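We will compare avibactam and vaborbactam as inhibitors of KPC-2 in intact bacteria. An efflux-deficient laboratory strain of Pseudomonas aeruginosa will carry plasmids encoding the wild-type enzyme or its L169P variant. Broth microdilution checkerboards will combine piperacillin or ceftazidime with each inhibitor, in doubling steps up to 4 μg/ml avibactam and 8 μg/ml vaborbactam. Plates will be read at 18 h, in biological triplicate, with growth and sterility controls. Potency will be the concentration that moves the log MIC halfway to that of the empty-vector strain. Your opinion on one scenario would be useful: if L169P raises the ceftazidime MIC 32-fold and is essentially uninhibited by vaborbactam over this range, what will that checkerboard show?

Reading a checkerboard as inhibition of one enzyme assumes that the inhibitor does nothing else to the host, so I would check two things in Pseudomonas.

Unlike the usual E. coli cloning hosts, it has an inducible chromosomal AmpC, which vaborbactam can inhibit. To mimic half rescue, removing AmpC activity would have to lower the MIC about sixfold. Ceftazidime is a weak inducer, however, and basal AmpC contributes little beside a plasmid enzyme conferring 32-fold resistance. Unless your strain is derepressed, I would expect no visible shift.

Vaborbactam could also distort the plate by inhibiting growth itself, but it has no useful antibacterial activity at 8 μg/ml, and losing efflux is unlikely to change that. Your inhibitor-only wells will confirm this.

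You should therefore see a straight growth boundary, with the ceftazidime MIC staying about 32 times the empty-vector value at every vaborbactam concentration, give or take one dilution. The halfway point requires a fall of 2.5 doublings and will not be reached, so report potency as greater than 8 μg/ml without extrapolating a fit. Wild-type KPC-2 rescue in the piperacillin plates will show that vaborbactam gets into this host.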